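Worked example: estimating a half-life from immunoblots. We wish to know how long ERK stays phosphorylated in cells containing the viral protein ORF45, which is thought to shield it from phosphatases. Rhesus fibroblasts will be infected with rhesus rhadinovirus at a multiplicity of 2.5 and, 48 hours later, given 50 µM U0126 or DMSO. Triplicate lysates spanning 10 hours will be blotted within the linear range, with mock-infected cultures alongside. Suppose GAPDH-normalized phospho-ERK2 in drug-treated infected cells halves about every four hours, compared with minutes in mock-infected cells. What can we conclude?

U0126 inhibits MEK and so cuts off the supply of newly phosphorylated ERK. The subsequent decline reports how quickly the existing pool is lost, with the DMSO cultures showing what would have happened had the supply continued. The collapse within minutes in mock-infected cells shows that the drug acts promptly and that unprotected ERK is rapidly dephosphorylated.

One concern is that MEK inhibition can suppress viral protein production, so ORF45 might dwindle during the chase and the decay might track loss of the protector. However, the drug is added at 48 hours, when ORF45 has already accumulated, and blocking the pathway then is much less consequential than blocking it before infection. Most of the existing protein would have to disappear within hours to set the observed rate. Even then, its loss would accelerate the decay, making four hours an underestimate of the protection. It could not create the difference from mock cells. Reprobing the lysates for ORF45 would show whether it contributes.

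A second concern is that continued phosphorylation in infected cells could imitate slow removal. Yet 50 µM is well above the concentration normally needed to inhibit cellular MEK, and a small leak would tend to give a rapid drop to a low plateau. Repeated halving over ten hours fits a slowly released or slowly dephosphorylated pool much better.

The supported conclusion is that infection greatly prolongs the life of phospho-ERK2, from minutes to an apparent half-life of about four hours under MEK inhibition. That corresponds to a rate constant of about 0.17 per hour, with roughly 18% remaining at ten hours. The result is what shielding by ORF45 predicts, although assigning it specifically to ORF45 requires a comparison with ORF45-deficient virus or expression of the protein alone.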